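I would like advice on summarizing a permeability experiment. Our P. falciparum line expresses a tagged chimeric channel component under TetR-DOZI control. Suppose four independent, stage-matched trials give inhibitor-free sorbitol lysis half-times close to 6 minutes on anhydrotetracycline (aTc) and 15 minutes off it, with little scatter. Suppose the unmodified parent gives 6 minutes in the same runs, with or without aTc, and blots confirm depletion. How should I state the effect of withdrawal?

A hasty summary would quote the 150% rise in half-time as the change in permeability. Permeability follows the reciprocal of the half-time, so convert the numbers first.

The choice of reference would be a concern if your line were already impaired on aTc, as lines with a tagged, chimeric channel protein can be. Comparing the two arms would then hide their shared deficit. Your +aTc culture lyses as fast as the parent, however, and aTc leaves the parent unchanged. The ordinary comparison within the line is therefore right, and you need no additional control line.

Calculate 1/half-time for both arms in each trial. Your figures would give about 0.167 per minute on aTc and 0.067 per minute off it. Divide the second by the first within each trial, then summarize the four ratios with a mean and confidence interval. Here the ratio would be about 0.4.

Use the +aTc culture as your reference, state that withdrawal lowers permeability by about 60%, and conclude that the protein contributes to transport.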